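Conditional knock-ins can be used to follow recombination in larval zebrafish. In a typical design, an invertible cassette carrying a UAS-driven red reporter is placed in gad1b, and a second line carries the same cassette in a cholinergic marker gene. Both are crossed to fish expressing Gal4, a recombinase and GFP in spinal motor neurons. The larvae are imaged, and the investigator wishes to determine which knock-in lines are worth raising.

Most people would first rank the lines by their number of red motor neurons. This could eliminate a sound gad1b line. Motor neurons are cholinergic, and a reporter within a GABA synthesis gene may remain off in them even with Gal4 and recombinase present. The precedent comes from a few fly insertions, and silencing of the host locus is only the proposed cause, so it must be checked in fish.

Begin by confirming each host gene's expression from transcript data or staining. Predict labelling for the cholinergic insertion and little or none for gad1b. In each larva, divide double-positive cells by GFP cells to obtain a minimum inversion frequency.

The decisive step is to cross the gad1b line to a pan-neuronal Gal4 with recombinase. A reproducible pattern of red neurons shows that the cassette functions. If the motor neuron driver also lights a proven allele, the dark result is specific to that locus in those cells, and the line should be raised. Question the line or cross if the broad driver also gives nothing. Orientation-specific PCR on sorted motor neurons can establish whether inversion occurred.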